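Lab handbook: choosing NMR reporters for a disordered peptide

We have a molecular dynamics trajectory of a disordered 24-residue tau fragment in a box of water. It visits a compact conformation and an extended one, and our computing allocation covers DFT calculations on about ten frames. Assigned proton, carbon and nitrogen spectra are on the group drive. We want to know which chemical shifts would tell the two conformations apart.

Such frames arise when a simulation saves the position of every atom at one instant, so each holds an accidental arrangement of water. The spectrometer averages these arrangements away, but five frames cannot. Keeping the waters in DFT can add enough scatter to hide most conformational differences.

1. Take a representative frame of each state and its four nearest matches, within about 2 Å RMSD, so that each set describes one conformation.
2. Relax the peptide with PM7 inside a frozen first water shell, which preserves its shape.
3. **Delete every water.** This choice matters most. Amide proton shifts will come out too low, but a shared offset cancels between states, whereas scatter remains.
4. Run UCBShift-X, SPARTA+ and PPM first. They cover fewer nuclei but are cheap and tend to separate states at least as well as DFT.
5. Calculate GIAO shieldings with ωB97X-D3/cc-pVDZ in COSMO (ε = 78.4). Changing functional or basis does little for separation. If size is prohibitive, calculate each residue in a capped fragment containing all residues within 4 Å.
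6. Put the results on the experimental scale with δ = σ(reference) − σ + δ(reference).
7. Calculate S = |mean_A − mean_B| / √[(s_A² + s_B²)/2], where s is the standard deviation within a state. Include every nucleus, because atom type is a poor guide.
8. Accept S > 3.29, meaning under 10% overlap for Gaussians of equal width. Expect most nuclei to fail, and prefer those flagged by several methods.
9. Mark amides that trade a water hydrogen bond for an internal one, since their errors may not cancel. Use measured shifts only to spot offsets, because they average the whole ensemble.

The evidence is narrow, results vary between labs, and better separation does not prove accuracy. Check a few residues with and without waters, comparing the numerator and denominator of S separately.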